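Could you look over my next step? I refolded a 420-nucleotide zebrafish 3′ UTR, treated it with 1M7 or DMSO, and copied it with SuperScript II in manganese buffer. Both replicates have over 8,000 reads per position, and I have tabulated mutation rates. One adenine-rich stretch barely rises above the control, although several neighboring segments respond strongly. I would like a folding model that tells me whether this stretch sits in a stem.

Subtract the DMSO mutation rate from the treated rate at every position, and normalize all four bases together as usual. That profile is your evidence, and the quiet adenines belong in it.

Low adenine signal needs special care when NAI adducts are read as mutations by TGIRT-III. With that combination, adenine can respond least of the four bases, so an open adenine-rich stretch can pass for a stem. You used 1M7 and SuperScript II with manganese, under which flexible adenines generally respond well. There is no reason here to boost their values or discard them.

Next, mask positions with high control rates and confirm that the replicates agree. Supply the normalized values, including adenines, as soft constraints to your folding program. Inspect the pairing probabilities across the whole stretch and look for a complementary partner that is also unreactive.

You can read the low signal as evidence that these nucleotides are constrained. If the model finds a well-supported partner, report the stretch as probably lying in a stem.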